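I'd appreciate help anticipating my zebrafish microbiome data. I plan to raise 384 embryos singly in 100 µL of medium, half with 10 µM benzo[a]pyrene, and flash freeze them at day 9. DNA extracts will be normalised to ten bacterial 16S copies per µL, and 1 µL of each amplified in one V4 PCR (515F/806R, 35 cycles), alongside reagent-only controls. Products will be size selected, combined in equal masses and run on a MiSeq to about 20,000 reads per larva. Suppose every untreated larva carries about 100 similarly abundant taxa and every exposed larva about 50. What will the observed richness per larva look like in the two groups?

The limiting step is how many molecules enter the PCR. One microlitre at ten copies per µL supplies about ten 16S templates, with Poisson variation putting most reactions between roughly four and sixteen. Each template represents one taxon, and neither 35 cycles nor 20,000 reads can recover taxa that never entered the tube.

Drawing about ten molecules from 100 equally abundant taxa gives roughly 9.5 distinct taxa on average. Drawing them from 50 gives roughly 9.1. Nearly every molecule belongs to a different taxon in either case, so a twofold biological difference shrinks to about 0.4 taxa, against a standard deviation of about three between larvae.

Would random amplification bias from using a single PCR matter? It could skew read proportions, but the missing taxa were already lost at pipetting. Pooling three such reactions would sample only about 30 molecules and give roughly 26 versus 23 taxa. Reagent contaminants will also compete strongly at this input, and your blanks can help identify them but cannot restore unsampled taxa.

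To recover the difference, use at least about 1,000 copies per reaction, preferably several thousand, by diluting less or concentrating the extracts. A single PCR would then be adequate.

As planned, both groups will show only about nine or ten genuine taxa per larva, plus contaminants and residual sequence errors, with almost completely overlapping distributions. You will not see 100 versus 50.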